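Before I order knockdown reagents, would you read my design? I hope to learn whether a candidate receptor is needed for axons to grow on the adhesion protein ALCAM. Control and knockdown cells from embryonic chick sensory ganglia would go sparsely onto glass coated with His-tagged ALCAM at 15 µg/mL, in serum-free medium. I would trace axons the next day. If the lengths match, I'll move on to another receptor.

First establish that growth in your assay needs ALCAM. In sparse, serum-free, one-day chick sensory cultures, axons grow as long on bare glass as on ALCAM coatings. You could remove an essential ALCAM receptor and see no change.

Not every lab gets the same result, so run control cells on bare glass, laminin as a positive control, and ALCAM doses reaching well below 1 µg/mL. If ALCAM clearly beats glass and follows dose, keep your design. If only laminin works and glass stays empty, check ALCAM's binding and activity.

If glass does as well regardless of dose, confirm that ALCAM bound, then change the surface. Use 5 nm gold dots spaced 54 nm apart, with polyethylene glycol (PEG) blocking the glass between them. Tether the protein through a nickel-loaded thiol-nitrilotriacetic acid linker. These neurons extend axons on that surface, although no farther than on bare glass.

Require PEG-only glass to stay empty and linker-only dots to support no growth. Then compare knockdown with control there, and judge the receptor on that comparison.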